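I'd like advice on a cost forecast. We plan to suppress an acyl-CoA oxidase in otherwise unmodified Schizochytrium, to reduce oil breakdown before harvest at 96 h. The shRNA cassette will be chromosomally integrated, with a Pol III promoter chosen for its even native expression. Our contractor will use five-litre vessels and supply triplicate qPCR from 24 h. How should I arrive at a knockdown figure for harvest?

Many would ask about plasmid loss over four days, but integration takes care of that.

The weak point is the distance between when you observe the intervention and when you rely on it. A stimulus kept up for a long time often achieves less than it did initially, even while other indicators look healthy. Researchers who play mood clips before successive rounds of decisions meet this pattern: reported mood shifts each time, but the effect on decisions dwindles, and the cause is unknown.

Your promoter's even expression is as incomplete a guide as those mood ratings. Carrying the early figure forward would overstate oxidase suppression at harvest, and could make your oil look too cheap.

Schizochytrium loses some shRNA knockdown as a fermentation proceeds, possibly because it has no RNA-dependent RNA polymerase to reinforce silencing. Introducing one lifts 96 h knockdown by about 20%, which you can use as a rough stand-in for the loss. The direction is better established than the amount.

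If early knockdown is moderate or strong, subtract 20 percentage points. If it is weak, divide by 1.2 instead. Mark the result as an estimate, and rerun the costs over a judgement-based range of 5 to 35 points lost. If profitability depends on where you land, pay for a 96 h measurement.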